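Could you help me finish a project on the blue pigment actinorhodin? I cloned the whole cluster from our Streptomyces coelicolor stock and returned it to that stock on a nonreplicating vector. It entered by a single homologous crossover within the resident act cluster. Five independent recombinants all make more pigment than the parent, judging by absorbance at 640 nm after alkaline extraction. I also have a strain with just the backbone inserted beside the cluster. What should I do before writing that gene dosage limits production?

Your design suits that claim, and the ordinary comparison with your controls will test it.

Extra work is needed when the second cluster goes to a distant site, as it usually does with a ΦC31 vector. Copy number and chromosomal context then change together, and moving a single copy can sometimes yield as much as having two. Findings on this vary between labs, so with that design you would check your own background by deleting the native cluster and keeping only the relocated one.

Your crossover put the second copy directly beside the first. Both share the native neighborhood, so you can proceed without a deletion strain.

1. Confirm the duplication in each recombinant by junction sequencing and a Southern blot or read depth. Check that cloning introduced no mutations.
2. Ferment all five recombinants alongside the parent and the backbone strain, using replicate flasks, matched inocula and one batch of medium.
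3. Measure pigment and dry biomass at several times, so that better growth or earlier onset is not mistaken for greater productivity.
4. Recheck copy number at harvest, because tandem repeats can collapse or expand by recombination.
5. Compare the full distributions instead of picking the bluest clone. The backbone strain should resemble the parent. Calling its titer E and that of the duplication strains D, report D − E with a confidence interval as the gain from the extra copy.
6. Follow biosynthetic, regulatory and export transcripts over time to see whether expression rose as expected.

If D clearly exceeds E and the duplication is intact, write that increased cluster dosage raised actinorhodin production under your conditions. Keep the claim at the level of the whole cluster, since you duplicated its activator along with its enzymes.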